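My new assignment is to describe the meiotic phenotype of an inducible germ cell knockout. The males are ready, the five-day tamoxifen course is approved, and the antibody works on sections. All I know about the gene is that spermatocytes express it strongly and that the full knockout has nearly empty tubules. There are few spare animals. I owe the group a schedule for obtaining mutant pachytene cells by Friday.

My instinct is to allow three weeks for the protein to clear, but those empty tubules bother me. If spermatocytes degrade it quickly and then die without successors, I would be describing whichever cells failed to recombine. I might even blame the Cre.

The spare mice should therefore go to days 0, 2 and 4 after the last dose, alongside injected controls. I will add days 6 and 8 if I can.

I need two numbers from stage-matched sections: pachytene cells per tubule, and the share of them without protein. Their product is my usable yield. A blot will not do, since a fainter band could just mean fewer cells.

I will schedule the main harvest for the first day with mostly negative cells and nearly normal counts, then stain every animal to confirm. If both numbers drop later while zygotene cells stay negative, I will suspect selection and look for death by TUNEL. I cannot know this protein's pace beforehand, so steady counts with improving depletion would justify a longer pilot.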